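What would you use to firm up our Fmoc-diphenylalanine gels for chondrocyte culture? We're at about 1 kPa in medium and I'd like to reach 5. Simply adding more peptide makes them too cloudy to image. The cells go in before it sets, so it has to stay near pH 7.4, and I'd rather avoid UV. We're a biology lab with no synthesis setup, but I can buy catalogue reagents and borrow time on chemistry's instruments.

I'd blend in low-gelling-temperature agarose, which is fairly clear, needs no crosslinker and suits chondrocytes.

- Keep your peptide concentration and try 0.5, 1 and 1.5% final agarose. I'd expect around 1% to come close.
- Autoclave a 3 to 4% stock in PBS and cool it to 37°C. Combine it with freshly neutralised peptide, add cells immediately and cast with warm tips.
- Set for 10 minutes at 4°C, then add warm medium.

Measure stiffness on chemistry's rheometer at 37°C after a day in medium, and check clarity and viability. Include an agarose-only control, since blending can alter peptide assembly.

If you need to recover the cells easily, use 1 to 2% alginate instead, set with 50 to 100 mM calcium chloride for 10 minutes. Citrate dissolves it again.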